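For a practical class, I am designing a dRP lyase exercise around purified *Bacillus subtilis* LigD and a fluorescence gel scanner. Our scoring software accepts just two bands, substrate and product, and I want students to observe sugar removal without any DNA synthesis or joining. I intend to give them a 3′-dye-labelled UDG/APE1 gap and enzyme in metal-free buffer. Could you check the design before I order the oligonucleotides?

Order a pre-filled nick instead. On a UDG/APE1 gap, *B. subtilis* LigD needs to fill the missing position before dRP release becomes detectable. This is known for one radiolabelled sequence, and copying that arrangement risks giving the whole class a false negative. Mn²⁺ and the templated nucleotide restore partial release there, but bring the synthesis and sealing you want to avoid. Free dideoxy-CTP is no shortcut, because LigD inserts it poorly and releases little dRP.

1. Design two strands that anneal side by side on a template with no gap.
2. Give the 3′-labelled downstream strand an extra, unpaired, 5′-phosphorylated deoxyuridine.
3. Have the upstream strand made with a dideoxy 3′ end. Already in place, this supports release while blocking ligation.
4. Anneal the strands and treat with UDG alone to generate a dangling dRP.
5. Add LigD, keeping one tube without it. Release needs neither nucleotide nor metal, although Mn²⁺ improves it.
6. Stabilise unreleased dRP with 100 mM fresh NaBH₄ on ice before urea-PAGE.

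Build the exercise on this substrate and have students score product divided by the sum of both bands.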